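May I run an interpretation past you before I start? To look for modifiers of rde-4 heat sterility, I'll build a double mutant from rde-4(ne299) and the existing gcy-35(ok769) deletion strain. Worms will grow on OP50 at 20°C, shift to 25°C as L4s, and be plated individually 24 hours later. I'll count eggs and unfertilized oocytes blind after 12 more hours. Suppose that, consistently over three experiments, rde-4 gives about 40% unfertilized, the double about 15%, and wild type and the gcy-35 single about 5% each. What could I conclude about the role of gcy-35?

Let's follow an oocyte into our percentage. It matures, passes through the spermatheca, meets a working sperm or doesn't, and is then laid or retained. On the plate, an embryo may hatch, while an unfertilized oocyte may break up or be hidden in the lawn. We count what remains.

Could the double look better just because oocytes go missing? With egg output unchanged, going from 40% to 15% means losing roughly three quarters of the unfertilized oocytes. Plate losses should be similar between strains, so that is unlikely. Slower ovulation or retention could contribute, but our raw counts will show this, since real rescue should give more fertilized eggs per worm, including any hatched larvae.

Now let's follow the deletion into the double. Other mutations could travel with it, and the single mutant, already at 5%, wouldn't reveal a suppressor. But we would need a passenger that happens to remove most of this particular defect and also survives the cross, which an unlinked one does only about half the time. The known loss of gcy-35 is a much likelier cause than that or an oddity of the allele.

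So we could reasonably conclude that losing gcy-35 partially suppresses rde-4 heat sterility, cutting the excess over wild type from 35 points to 10, or by about 70%. Normal GCY-35 activity thus appears to worsen the defect when RDE-4 is absent. A second allele or rescue would confirm the assignment, while the tissue involved and whether the genes share a pathway remain open.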